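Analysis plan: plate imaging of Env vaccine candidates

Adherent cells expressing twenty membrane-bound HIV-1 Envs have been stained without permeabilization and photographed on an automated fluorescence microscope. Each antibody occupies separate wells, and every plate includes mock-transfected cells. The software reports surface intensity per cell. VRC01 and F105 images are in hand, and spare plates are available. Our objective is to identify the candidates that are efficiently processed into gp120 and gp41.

Surface intensity arises from both the amount of Env on a cell and the antibody's access to its epitope, in a microscope just as in a cytometer. When the glycan at position 197 shields the CD4 binding site, cells rich in cleaved Env can look dark with both VRC01 and F105, even if VRC01 neutralizes that isolate. A ratio of those images could discard a good candidate, so we will anchor the analysis outside that site.

1. Image every candidate with 2G12 and PGT121 to establish expression. Choose a marker that binds each isolate, since either epitope can be absent.
2. Image titrations of PGT151, PGT145, F105, b6 and 39F at fixed, unsaturated exposures. VRC01 will describe epitope access only.
3. Subtract the matching mock intensity from each reading, then divide by the mock-subtracted marker intensity. Derive boundaries from cleaved and uncleaved control wells scaled to the same marker.
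4. Advance candidates that are bright with PGT151 and dark with F105, b6 and 39F, even if their VRC01 wells are blank. Exclude those bright with the non-neutralizing antibodies as uncleaved or open. Hold expressed candidates that are dark with both sets as unresolved. PGT145 adds support but is not required.
5. Image advanced and unresolved candidates beside their own cleavage-defective mutants. Steady expression with increased non-neutralizing staining will show that those epitopes were present but concealed. The increase may be modest.
6. Immunoprecipitate Env from plasma membranes with a cleavage-independent antibody that recognizes the isolate. Require gp120 with little gp160, blotted next to an uncleaved control.

For a confirmed candidate with faint VRC01 staining and the 197 glycan, we may substitute aspartate at that position, checking that quaternary antibody staining persists and 17b remains low.

This approach rests on flow cytometry of very few Envs, so we will verify that our controls separate by imaging before classifying anything.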